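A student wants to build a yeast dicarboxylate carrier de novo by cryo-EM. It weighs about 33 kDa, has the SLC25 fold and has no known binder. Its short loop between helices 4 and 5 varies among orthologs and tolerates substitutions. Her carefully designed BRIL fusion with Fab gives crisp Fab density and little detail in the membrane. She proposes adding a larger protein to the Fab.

A hasty diagnosis would blame insufficient mass and overlook bending.

1. Why won't extra mass help? It leaves the BRIL junctions flexible, so the carrier still blurs.

2. What should she build? She should graft in uncoupling protein 1's nanobody-binding helix 4–5 loop with its supporting residues, without linkers. She then adds that nanobody, adapted to bind the universal Fab NabFab, plus NabFab and the elbow-stiffening nanobody.

3. What would show success? Since transfer is unproven, she needs normal activity and visible side chains in the carrier's own helices.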